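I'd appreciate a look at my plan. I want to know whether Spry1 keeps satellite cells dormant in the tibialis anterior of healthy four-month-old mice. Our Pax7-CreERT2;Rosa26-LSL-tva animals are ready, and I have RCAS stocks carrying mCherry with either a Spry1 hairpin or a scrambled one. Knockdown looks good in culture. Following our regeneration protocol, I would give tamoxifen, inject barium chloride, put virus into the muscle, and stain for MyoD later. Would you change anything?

Drop the barium chloride and leave the muscle untouched, because injury ends the dormancy you are testing. Starting three days after tamoxifen, give concentrated virus by tail vein on three successive days. Despite favoring dividing cells, RCAS can label enough satellite cells this way.

Three weeks later, scrambled-labeled single cells should be over 95% Pax7+ and under 5% MyoD+. More MyoD, and more labeled fibers per labeled single cell, would indicate lost quiescence in the transduced population.

Success differs among labs, so first check what fraction of Pax7+ cells you label.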